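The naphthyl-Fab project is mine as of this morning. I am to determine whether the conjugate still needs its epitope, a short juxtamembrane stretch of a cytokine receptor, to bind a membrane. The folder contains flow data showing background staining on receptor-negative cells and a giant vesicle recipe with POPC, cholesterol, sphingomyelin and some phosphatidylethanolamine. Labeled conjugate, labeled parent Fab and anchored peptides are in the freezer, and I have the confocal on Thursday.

This recipe copies a cell's lipids but leaves out its sugar coat, which is probably why the negative cells stay clean. Both cholesterol and phosphatidylethanolamine have small headgroups and could give the naphthyl group places to lodge. I might see bright empty vesicles and wrongly declare the Fab nonspecific.

I will therefore supply a coat of DSPE-PEG2000, scaling the other lipids down proportionally. Thursday goes to peptide-free batches at 0, 1, 2, 3, 4 and 5 mol%, incubated with 250 nM Fab for 15 minutes. For 20 or more vesicles each, I will calculate equatorial intensity divided by background. I want the first level where conjugate and parent agree. My guess is 3%, but that comes from a single other Fab, and my mixture needs its own check.

Next I will electroform coated vesicles with epitope or its inactive alanine mutant, at one peptide per 250 lipids. Only the real epitope should light up, mirroring cells with and without receptor. Coated POPC vesicles carrying epitope will be my positive control, in case the parent cannot reach it in the stiffer membrane.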